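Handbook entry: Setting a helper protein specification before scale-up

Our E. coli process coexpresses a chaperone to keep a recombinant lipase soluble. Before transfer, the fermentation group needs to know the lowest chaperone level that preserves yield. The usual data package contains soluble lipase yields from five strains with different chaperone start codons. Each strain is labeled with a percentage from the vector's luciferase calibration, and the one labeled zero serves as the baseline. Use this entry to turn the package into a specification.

1. Set the percentage labels aside. Moving a start codon from luciferase to another gene can alter its strength severalfold and change its rank, even in the same vector. A threshold read from those labels could specify the wrong amount.
2. Quantify the chaperone in every strain by immunoblot across a broad range of dilutions, since any sample could be unexpectedly strong.
3. Add a control lacking the chaperone insert, and inspect the gene's opening codons for other in-frame starts. The supposed zero may make substantial protein, which would hide the chaperone's benefit.
4. Plot yield against measured chaperone. You need points on both sides of the decline to locate a minimum.
5. If points are missing, fully randomize the chaperone's start codon and screen about 100 colonies for soluble lipase activity and biomass. Measure chaperone in clones spanning the decline. When assays are scarce, rank the standard start and its nine single-base variants on this gene instead. How much that smaller pool sacrifices is untested, so check its range.
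6. Sequence, rebuild and retest the lowest adequate variant to exclude unrelated mutations. Specify that construct and its measured protein level, because the codon alone does not define a dose.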